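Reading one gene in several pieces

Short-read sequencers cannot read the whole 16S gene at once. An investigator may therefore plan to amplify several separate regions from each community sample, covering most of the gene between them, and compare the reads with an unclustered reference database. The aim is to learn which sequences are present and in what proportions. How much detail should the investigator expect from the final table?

Coverage of the gene is a poor guide to the fraction of references identified. Combining regions greatly shrinks the groups of indistinguishable entries, yet six regions covering about 80% of the gene leave only about 40% unique. This figure applies to one panel and the May 2013 Greengenes release. It concerns individual sequences, and a single region often suffices for genus or species assignment.

Every design should therefore begin with its own count. References with up to three ambiguous bases are expanded, those with more are discarded, and distinct sequences are retained. In silico PCR, with no more than two mismatches per primer, predicts the products, which are cut to the bases actually read. Entries identical throughout are grouped, and lone entries are counted as each region is added.

Sample reads are then assigned by primer, matched to references and fitted jointly. A group's ambiguity is exp(−Σ p ln p), where p denotes each candidate's share.

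The investigator should select regions using that count and publish a table of groups, abundances and ambiguities.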